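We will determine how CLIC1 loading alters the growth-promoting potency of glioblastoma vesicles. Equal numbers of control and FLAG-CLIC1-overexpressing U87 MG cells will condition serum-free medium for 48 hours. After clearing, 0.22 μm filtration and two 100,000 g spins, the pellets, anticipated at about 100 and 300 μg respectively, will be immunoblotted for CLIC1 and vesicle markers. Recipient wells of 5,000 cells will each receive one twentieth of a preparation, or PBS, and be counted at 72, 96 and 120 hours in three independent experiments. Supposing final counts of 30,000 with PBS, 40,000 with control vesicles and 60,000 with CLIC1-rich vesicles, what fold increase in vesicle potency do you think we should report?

Report no demonstrated increase in potency, since the ratio per microgram is about 1.0.

One twentieth of each preparation delivers about 5 μg of control vesicles but 15 μg of CLIC1-rich vesicles. The gains over PBS are 10,000 and 30,000 cells, so both give roughly 2,000 extra cells per microgram. The threefold greater effect matches the threefold greater dose and could arise entirely from higher yield, with no contribution from CLIC1 cargo.

That calculation assumes a linear response, which a single dose cannot establish. To measure potency, titrate both preparations at matched protein amounts and particle numbers, then compare the doses needed to produce the same growth.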